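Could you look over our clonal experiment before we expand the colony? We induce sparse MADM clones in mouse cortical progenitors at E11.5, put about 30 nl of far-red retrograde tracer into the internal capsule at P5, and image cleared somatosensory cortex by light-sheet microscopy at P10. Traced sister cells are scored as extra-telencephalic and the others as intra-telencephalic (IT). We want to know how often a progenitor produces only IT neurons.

Move your main injection to the corpus callosum, saturating it with fluorescent cholera toxin B at P5, before IT neurons prune their transient axons. Score clones in the opposite hemisphere at P10, accepting only brains with most upper-layer neurons labeled. Small capsule injections mainly capture E13.5-born cells and miss the non-callosal E12.5 cohort, so your current rule can make mixed clones look purely IT. Require callosal tracer for each deep-layer IT call. Negative sisters remain presumptive extra-telencephalic, since filling may be incomplete; check them with a second subcortical color and TLE4 staining.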